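In molar ascorbate, a positively charged dye that ought to clump can dissolve instead. This matters because only the clumps drive hydrogen production under light. Ascorbate is there to donate electrons, but it probably also displaces the counterions holding them together, making a good dye look useless.

Enzymes that assemble iron-sulfur clusters can also look worse than they are. The ammonium acetate used to spray them into a mass spectrometer slows them, possibly by competing for iron. In both cases, a supposed bystander is so abundant that its side chemistry shapes the result.

Exercise.

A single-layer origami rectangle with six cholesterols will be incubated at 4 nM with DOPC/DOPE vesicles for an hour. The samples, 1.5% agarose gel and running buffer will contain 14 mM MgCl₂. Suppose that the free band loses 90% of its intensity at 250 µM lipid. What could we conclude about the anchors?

Solution. Magnesium corresponds to the ascorbate and acetate, and membrane attachment to the activity they disturb. The direction differs, however. Magnesium can bridge DNA to lipid headgroups, adding to the signal. We could conclude that about 90% of the origami associates with vesicles under these conditions, but not that cholesterol holds it there.

To measure anchoring, eliminate magnesium from the sample, vesicles, gel and running buffer. NaCl added to the incubation cannot be relied on, as it spreads away after loading. Give the origami five 400 µL washes on a 100 kDa filter with 50 mM HEPES, 500 mM NaCl, pH 7.6, and verify its folding by microscopy. Repeat the titration with vesicles in that buffer and a cold, magnesium-free 0.5× TAE gel. Because laboratories disagree about the artifact, test cholesterol-free rectangles with and without magnesium. Credit the anchors only if their construct shifts progressively while the magnesium-free control does not.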